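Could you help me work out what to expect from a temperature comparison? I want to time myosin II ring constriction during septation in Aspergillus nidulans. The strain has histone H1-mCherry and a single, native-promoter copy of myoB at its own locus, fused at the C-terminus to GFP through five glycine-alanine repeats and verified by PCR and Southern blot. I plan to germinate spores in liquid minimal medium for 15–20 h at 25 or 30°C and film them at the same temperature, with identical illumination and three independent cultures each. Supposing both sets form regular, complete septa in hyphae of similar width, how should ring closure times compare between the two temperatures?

Ring closure in Aspergillus is coupled to inward growth of the septal wall, so its pace depends on myosin activity, actin turnover, vesicle delivery and chitin synthesis. All of these speed up between 25 and 30°C, and both temperatures are below the growth optimum of around 37°C. Since the hyphae are of similar width, the rings have about the same distance to travel.

Could the GFP compromise the myosin enough to mislead you? The fusion is the only copy of myoB, and losing MyoB function severely disrupts septation, so regular, complete septa at both temperatures are good evidence that it works. Native expression and a flexible linker also favour normal behaviour. Any mild slowing would be shared by both sets, and to erase the difference the tag would have to impair the protein substantially more at 30°C, which nothing here suggests.

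For the size of the effect, cellular processes of this kind typically run about two to two and a half times faster per 10°C. Over 5°C, that gives a rate roughly 1.4 to 1.6 times higher. Time each ring from the start of constriction to closure, and compare the means of your three cultures at each temperature.

You should see rings close sooner at 30°C, in roughly two-thirds to three-quarters of the time they take at 25°C.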